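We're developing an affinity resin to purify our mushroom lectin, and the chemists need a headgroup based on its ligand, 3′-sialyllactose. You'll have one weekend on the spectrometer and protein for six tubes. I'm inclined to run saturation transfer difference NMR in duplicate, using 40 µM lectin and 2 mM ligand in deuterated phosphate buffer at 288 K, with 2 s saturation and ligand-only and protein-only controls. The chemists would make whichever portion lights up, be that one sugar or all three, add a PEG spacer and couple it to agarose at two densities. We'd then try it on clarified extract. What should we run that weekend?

I need to give the chemists the smallest structure that still binds, and STD only tells me which protons sit near the protein while the whole trisaccharide is bound. One sugar could dominate the spectrum yet bind poorly without its neighbors, whose hydroxyl contacts I wouldn't see directly in deuterated buffer. The sialic acid acetyl group could be especially persuasive. My main risk is commissioning a bright fragment that cannot hold dilute lectin through a column wash, and denser coupling might not rescue it.

The basic conditions seem sound. A fiftyfold ligand excess suits the weak, fast-exchanging binding I expect from a lectin, and my controls cover direct irradiation and protein background. Two seconds of saturation will blur the map through relaxation differences and spin diffusion, but even a perfect map from shorter times wouldn't show which sugars are dispensable. Nor would simply seeing a fragment give a signal, since at 2 mM even a poor ligand can do that.

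Making the fragments compete with the full ligand would tell me much more. The duplicates and protein-only control use three portions of lectin, and the ligand-only control uses none, so I have three left. Successive additions to a tube cost only spectrometer time. Overlap may make the estimates rough, but I should be able to distinguish comparable binding from a tenfold loss.

I'll run the planned tubes, then use the other three for 2 mM lactose, the α-methyl glycoside of sialic acid, and methyl β-galactoside, one each. After recording each alone, I'll titrate in 3′-sialyllactose at 0.2, 0.6 and 2 mM and follow a resolved fragment signal. A fragment goes to the chemists only if it competes on roughly equal terms, losing about half its STD near equal concentrations. Otherwise, or if the result is ambiguous, they make the whole trisaccharide with the PEG spacer at the glucose reducing end.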